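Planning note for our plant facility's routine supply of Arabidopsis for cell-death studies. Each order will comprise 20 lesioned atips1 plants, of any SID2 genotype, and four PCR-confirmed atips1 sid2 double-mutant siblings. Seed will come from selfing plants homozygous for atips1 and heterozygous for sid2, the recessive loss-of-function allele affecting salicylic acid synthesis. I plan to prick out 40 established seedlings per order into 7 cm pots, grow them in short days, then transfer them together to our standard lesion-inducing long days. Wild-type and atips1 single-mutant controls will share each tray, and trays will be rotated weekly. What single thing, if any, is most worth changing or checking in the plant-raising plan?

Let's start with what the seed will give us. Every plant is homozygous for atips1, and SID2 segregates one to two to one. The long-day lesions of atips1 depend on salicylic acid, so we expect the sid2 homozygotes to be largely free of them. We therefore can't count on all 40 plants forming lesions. Which side do the heterozygotes fall on? They make up half the batch, so we get about 30 lesioned plants if they behave like the single mutant and about ten if they don't. The description gives us no cause to doubt the first answer. It took an experiment to show that sid2, although ordinarily recessive, can suppress atips1 lesions when heterozygous, leaving roughly three clean plants for each lesioned one. That rests on little evidence and may not hold under stronger induction, but our seed comes from exactly this kind of parent, and we risk supplying half of what was ordered.

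We should plan on one quarter and raise about 120 seedlings per order. That gives a mean of 30 lesioned plants with a standard deviation just under five, enough to reach 20 reliably, with plenty of doubles to find by PCR. Scoring a dozen genotyped heterozygotes beside the atips1 controls in our first run will show whether the suppression occurs in our long days.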